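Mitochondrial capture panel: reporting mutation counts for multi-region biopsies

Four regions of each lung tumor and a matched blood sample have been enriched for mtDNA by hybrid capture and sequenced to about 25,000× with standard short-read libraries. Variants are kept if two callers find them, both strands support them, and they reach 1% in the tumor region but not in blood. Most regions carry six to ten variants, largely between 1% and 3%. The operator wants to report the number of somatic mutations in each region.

Likely problem: Several calls per sample crowded just above the cutoff suggest overcounting, possibly severalfold. Depth reduces sampling noise but leaves systematic error intact. Both callers see the same faulty reads, errors can occur on both strands, and an error can land just above 1% in a biopsy and just below it in blood.

Action: Count at 5% unless the following check supports going lower.

1. Make a reference set of calls found by both callers, above 5% in tumor, below 1% in blood, and supported by at least two reads per strand. Remove positions 513–525 and 3105–3109.

2. Plot its substitutions by strand and trinucleotide context. Expect mainly heavy-strand C>T and light-strand T>C. Plot the control region separately, since its bias is reversed.

3. Repeat for calls at 1–2%, 2–3% and 3–5%. Look for fading strand bias and extra transversions, especially T>G. A screen for oxidative C>A damage alone will miss these.

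4. Estimate each bin's minimum artifact share as roughly (p − r)/(1 − r), where p is the suspect substitution's fraction in the bin and r is its fraction in the reference. This assumes that real mutations have the same spectrum at all levels.

5. Lower the cutoff only if every added bin resembles the reference. Compare the final burden and recurrent sites with independent cohorts where available.

Reporting: State the cutoff with each count. Label lower calls with abnormal spectra as unresolved, and do not extrapolate from them. If they matter to the project, validate a subset in independent, error-corrected libraries.

Limits: A 5% cutoff also discards real mutations, so it cannot show that low-level ones are rare. The evidence behind it is narrow, and the artifact's cause is unknown. Your panel may show different errors or support 1%, which step 3 will help you judge.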